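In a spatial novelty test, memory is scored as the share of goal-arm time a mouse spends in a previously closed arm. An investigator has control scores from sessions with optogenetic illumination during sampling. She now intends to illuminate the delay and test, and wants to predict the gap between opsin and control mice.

A mouse scores above 50% by both remembering and acting on that memory. The largest gap that forgetting can produce is therefore the control mean minus 50. Flashes during scoring may disrupt exploration without any opsin, so controls that tolerate sampling light can drop to chance under delay-plus-test light. The predicted gap then shrinks to zero.

She should replace her old baseline with a provisional 50–55%. Because the evidence is limited and the cause unconfirmed, she should measure opsin-free mice under the new timing, continuing only if they clearly prefer novelty.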